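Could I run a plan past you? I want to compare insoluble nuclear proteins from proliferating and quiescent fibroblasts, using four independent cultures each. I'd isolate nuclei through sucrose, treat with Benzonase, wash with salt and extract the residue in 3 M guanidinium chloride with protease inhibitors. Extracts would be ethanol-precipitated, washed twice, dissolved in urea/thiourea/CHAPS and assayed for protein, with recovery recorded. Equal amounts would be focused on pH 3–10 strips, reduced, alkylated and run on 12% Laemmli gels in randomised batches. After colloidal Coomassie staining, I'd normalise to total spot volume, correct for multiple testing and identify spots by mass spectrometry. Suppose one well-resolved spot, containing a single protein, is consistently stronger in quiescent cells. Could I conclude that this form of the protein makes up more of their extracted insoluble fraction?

The place to look is between extraction and the gel, where something could alter one spot consistently while protein assays and gel quality still seemed normal. Guanidinium carryover is an obvious candidate, because it disrupts focusing and precipitates with SDS. However, guanidinium chloride is soluble in ethanol, so precipitation and two washes should remove it, and the strips add another step before any SDS appears. Serious carryover would also show as poor focusing, which does not fit a well-resolved spot.

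Selective loss is harder to see. Some proteins will resist 3 M guanidinium, and others may redissolve poorly after precipitation. Recorded recovery would expose a large difference between conditions, although it could miss the loss of one minor protein. Both sets of extracts meet the same solvents, though, and your claim concerns only what was extracted. Likewise, quiescence might change how well a protein survives the salt wash, but that would be a real change in the fraction you have defined.

Proteolysis or carbamylation could move material between spots. Inhibitors and denaturant limit the former, while the latter usually needs warm or aged urea and would produce charge trains across many proteins in both groups. Neither is a likely explanation for a consistent difference across independent cultures in randomised batches.

Finally, total spot volume omits proteins that the gel does not resolve, including very basic histones. A large shift in those could distort the denominator, but nuclease treatment and salt washing should deplete them, and with equal loads it would appear as a systematic difference in total staining. Comigration is excluded by your premise of a single protein.

I would go ahead as planned, and I am fairly confident that your conclusion would hold as worded. The remaining risk is small for a statement about this form's relative share of the extracted fraction, as resolved on these gels, since you are not claiming more total protein or more copies per cell.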